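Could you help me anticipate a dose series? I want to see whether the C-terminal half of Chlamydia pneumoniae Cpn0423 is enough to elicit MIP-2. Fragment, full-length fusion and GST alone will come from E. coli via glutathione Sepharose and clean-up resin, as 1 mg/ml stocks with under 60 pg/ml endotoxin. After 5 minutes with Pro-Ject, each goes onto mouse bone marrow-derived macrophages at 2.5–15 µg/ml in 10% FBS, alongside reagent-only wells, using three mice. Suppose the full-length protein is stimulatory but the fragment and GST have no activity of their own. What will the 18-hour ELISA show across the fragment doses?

Let's start with what else goes into the wells with an inactive fragment. These proteins come from E. coli, and macrophages readily make MIP-2 in response to endotoxin, especially with serum supplying LPS-binding protein. Any carry-over would rise with protein dose and could mimic a real dose response.

So we work out the dilution. Taking a 1 mg/ml stock to 2.5–15 µg/ml dilutes it 400-fold to about 67-fold, leaving under 0.15 pg/ml endotoxin at the bottom and under 0.9 pg/ml at the top. As a rough guide, we would need tens of pg/ml or more for substantial MIP-2 release from these cells. Even our highest dose falls well short. Pro-Ject could carry some of that trace into the cytosol, but cytosolic LPS sensing mainly drives pyroptosis and IL-1 release, and generally needs far more material.

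Then we have Pro-Ject itself, since cationic lipids can stress macrophages and lift chemokine output a little. With the same amount in each well, that gives us a constant offset, which the reagent-only wells measure. It would not create a trend with fragment dose.

We should therefore expect a flat line across 2.5–15 µg/ml of fragment at 18 hours, with MIP-2 at about the level of the GST and reagent-only wells. That baseline may be low but detectable, and may differ among the three mice. Only the full-length fusion should rise clearly above it, probably increasing with dose unless the response has already plateaued.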